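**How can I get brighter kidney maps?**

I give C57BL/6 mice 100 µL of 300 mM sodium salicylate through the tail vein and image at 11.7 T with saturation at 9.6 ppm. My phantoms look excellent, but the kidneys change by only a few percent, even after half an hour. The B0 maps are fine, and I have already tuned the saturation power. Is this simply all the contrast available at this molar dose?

**Accepted answer**

Probably not. Try equimolar aspirin DL-lysine, which may give roughly triple the kidney contrast and a quicker rise.

A phantom would never suggest this, because aspirin has no exchangeable phenolic proton. In a mouse, esterases uncover that proton within minutes. With activation so quick, delivery can apparently count for more, so injecting salicylate itself sets no ceiling. Weaker albumin binding might explain the gain, but that is untested.

Make a fresh 300 mM solution in sterile water, about 98 mg/mL. Your 100 µL bolus will supply roughly 240 mg/kg of aspirin, so confirm tolerability first. Record a B0 map, unsaturated references (M0) and baselines, then inject and alternate ±9.6 ppm for 60–70 minutes, using 6 µT for 3 seconds and a 10-second repetition time.

From the saturated signal Mz, compute 1 − Mz(+9.6 ppm)/M0, subtract its baseline mean, and smooth over about 20 images. Both agents should peak at 30–40 minutes.

The evidence for the ratio is thin, so run salicylate animals alongside before switching for good.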